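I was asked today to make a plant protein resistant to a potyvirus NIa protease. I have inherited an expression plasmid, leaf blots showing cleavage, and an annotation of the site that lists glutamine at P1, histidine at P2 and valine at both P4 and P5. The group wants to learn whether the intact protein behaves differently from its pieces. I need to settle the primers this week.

My first instinct is to swap glutamine for alanine, but what would the protease see afterward? It likes valine at P4 and something small at P1′, and it can occasionally put up with an odd P1. With that spare valine at P5, my alanine would become P1′ for a cut after the histidine. I could be building a replacement site.

I'll write down P8 through P3′ with the mutation included and try the cut two places back, one back, one forward and two forward. Valine at P4 with alanine, serine, glycine or threonine at P1′ earns a flag. One back already qualifies, so I need primers that put alanine at P2 as well as P1. That version gets its own scan.

I'll keep the single mutant and wild type for comparison, each with live and dead protease. Both ends need tags in case one piece is unstable, and only missing fragments will convince me. The idea comes from one protein and an unmapped cut, so I won't promise resistance before seeing the blot.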